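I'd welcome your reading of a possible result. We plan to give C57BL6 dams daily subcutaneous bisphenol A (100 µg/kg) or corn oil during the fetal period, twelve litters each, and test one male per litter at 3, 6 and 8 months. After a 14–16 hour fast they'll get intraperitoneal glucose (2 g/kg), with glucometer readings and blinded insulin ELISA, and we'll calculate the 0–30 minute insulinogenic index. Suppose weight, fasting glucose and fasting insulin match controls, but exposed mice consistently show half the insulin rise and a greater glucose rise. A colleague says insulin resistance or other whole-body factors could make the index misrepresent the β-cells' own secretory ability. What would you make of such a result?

Your colleague's concern is fair in principle, since plasma insulin reflects demand and clearance as well as secretory ability. However, insulin resistance with healthy β-cells should raise insulin, usually during fasting too. Your mice would be producing a smaller insulin rise despite a stronger glucose stimulus. Resistance could enlarge the index's denominator, but would not explain the halved numerator, and matching weights and fasting values argue against much resistance anyway.

Faster insulin clearance would need to be roughly doubled to explain the result alone, which is unlikely with unchanged fasting insulin and glucose. Stronger sympathetic inhibition during handling could also restrain secretion, but it would need to be large, specific to exposed mice and persistent across three ages, and nothing here suggests that. Intraperitoneal dosing largely bypasses gut incretin effects.

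I would read the result as impaired early glucose-stimulated insulin secretion in prenatally exposed males, most likely from a β-cell deficit. Report the insulin and glucose rises alongside the index, since they make the case directly. The experiment would not distinguish fewer β-cells from poorer secretion per cell. Measuring β-cell mass and secretion from isolated islets would locate the defect and test whether it persists outside the animal.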